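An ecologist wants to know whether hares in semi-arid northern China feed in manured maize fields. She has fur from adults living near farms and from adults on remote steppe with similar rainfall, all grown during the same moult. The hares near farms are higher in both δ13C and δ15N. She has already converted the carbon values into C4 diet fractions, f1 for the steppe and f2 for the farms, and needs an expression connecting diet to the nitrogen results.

Let wild C3 herbs have δ15N of B, and wild C4 herbs B + D. With equal nitrogen concentrations and trophic enrichment T, fur records (1 − f)B + f(B + D) + T = B + fD + T. The groups therefore differ by D(f2 − f1) without any manure.

Regionally, D can average about 2.3‰, spanning roughly 1–5‰ among species, so the raw difference can mislead. Subtract D(f2 − f1), and consider manured crops only if the remainder clearly exceeds its uncertainty. Evidence elsewhere is inconsistent, so check D in coexisting unmanured plants.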